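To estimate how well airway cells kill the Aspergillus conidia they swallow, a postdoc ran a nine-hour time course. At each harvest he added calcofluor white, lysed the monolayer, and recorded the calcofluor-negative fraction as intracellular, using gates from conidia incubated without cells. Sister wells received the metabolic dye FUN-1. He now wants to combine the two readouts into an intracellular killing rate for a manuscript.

A rate calculated now could credit the cells with killing conidia that are neither inside nor dead. Epithelial cells can suppress conidial metabolism within a few hours without engulfment, and those external conidia can also bind little calcofluor. Gates drawn from cell-free cultures then call them intracellular, potentially inflating uptake severalfold. Arrested germination is a likely but unproven explanation.

The intracellular fraction must be established first. He should repeat the time course with prelabeled conidia and unchanged serum, fix each harvest, and apply 5 µg/mL fluorescent wheat germ agglutinin for 30 minutes to show the host membrane. Full-depth confocal stacks, viewed from the side, will reveal which conidia are wholly enclosed. After scoring 100–200 cell-associated conidia per well in triplicate wells across three independent experiments, he can calculate 100 × internal / (internal + surface-bound). Comparing this with the flow values will show how far his system is affected.

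That percentage describes cell-associated conidia, since washing removes much of the inoculum. Any killing claim also needs a separate viability measurement, because low FUN-1 activity does not establish death.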